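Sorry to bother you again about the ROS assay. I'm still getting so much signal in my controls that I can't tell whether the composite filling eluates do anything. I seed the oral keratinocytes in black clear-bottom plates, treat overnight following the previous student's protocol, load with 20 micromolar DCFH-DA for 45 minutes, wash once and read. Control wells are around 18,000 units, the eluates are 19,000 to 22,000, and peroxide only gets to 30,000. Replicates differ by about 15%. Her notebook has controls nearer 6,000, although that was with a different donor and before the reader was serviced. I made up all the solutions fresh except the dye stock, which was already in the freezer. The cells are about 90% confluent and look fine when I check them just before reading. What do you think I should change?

I'd replace the dye stock first. DCFH-DA oxidises with light, moisture and repeated thawing, giving high background that masks real responses. Dissolve new powder at 10 to 20 mM in anhydrous DMSO, freeze single-use aliquots in the dark and dilute just before use.

The next suspect is dye left outside the cells, since one wash is rather little and serum esterases activate it. Load at 10 micromolar for 30 minutes in warm HBSS with calcium and magnesium, without serum or phenol red. Wash twice gently and read straight away in HBSS at about 485/530 nm. Do your microscope check before loading, or on spare wells, because illumination itself oxidises the dye.

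The service or donor could also explain 18,000 versus 6,000, so don't chase her number. Fluorescence units are arbitrary, and what matters is that peroxide gives only 1.7 times control, which a simple gain change wouldn't cause. Use a fixed gain and bottom reading, with peroxide comfortably on scale.

One plate should sort this out. Compare old and new dye, each with one or two washes, with and without freshly diluted peroxide (try 250 and 500 micromolar for 30 to 60 minutes, added after loading). Include unstained cells and dye without cells. Bright cell-free wells with only the old dye implicate the stock, a drop with washing indicates carryover, and bright unstained cells point to autofluorescence or reader settings. Aim for at least threefold over control after blank subtraction.

Once that works, try loading first, then adding eluates and reading over two hours, as an early burst can be gone by morning. Use six wells per condition and include cell-free eluate plus dye. For overnight treatments, normalise to cell number. If the window stays narrow, try CellROX or measure glutathione, which resin monomers are known to deplete. Your present differences are about the size of the scatter, so an effect is still possible.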